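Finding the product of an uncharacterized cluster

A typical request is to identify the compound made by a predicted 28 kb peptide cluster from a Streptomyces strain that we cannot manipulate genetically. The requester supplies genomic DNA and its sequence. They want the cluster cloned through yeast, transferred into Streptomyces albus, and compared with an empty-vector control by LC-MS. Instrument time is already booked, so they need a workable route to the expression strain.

1. Build the capture vector with 1 kb arms outside the complete pADH1-URA3 cassette, because everything later depends on obtaining a clone. Keep the arms in genomic order and orientation, within one restriction fragment. The space between promoter and gene tolerates only about 130 bp, and hooks that fit there may capture nothing.
2. Include the outer genes' entire upstream regions when choosing those arms. A truncated activator promoter can mean no product to detect.
3. Linearize at a unique site in a short linker between promoter and URA3. End joining then restores 5-FOA sensitivity, whereas capture deletes the cassette. Without this selection, empty vector predominates.
4. Combine 0.1–0.2 µg vector and 2–4 µg genomic digest with spheroplasts. Select for the backbone marker on 1 mg/ml 5-FOA to remove reclosed plasmids.
5. Verify both ends and the middle by PCR, then map by digestion. The design has a short track record, so survival alone is insufficient.
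6. Transfer only verified clones for LC-MS, so that missing DNA is not mistaken for a silent pathway.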